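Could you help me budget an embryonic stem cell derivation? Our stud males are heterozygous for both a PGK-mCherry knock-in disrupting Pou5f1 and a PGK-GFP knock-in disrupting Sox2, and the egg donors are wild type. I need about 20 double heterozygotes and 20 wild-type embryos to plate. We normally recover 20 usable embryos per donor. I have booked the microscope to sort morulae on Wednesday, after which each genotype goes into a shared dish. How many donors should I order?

Four donors would meet your target on average, and six would give you some margin, but only if you move the final sort. Ordering more mice will not rescue Wednesday's classification.

Start with when the embryo strongly transcribes each host gene, ignoring maternal stores and trace expression. Although both cassettes use PGK, their visibility can follow the surrounding locus. Expect red from Pou5f1 around the 8-cell stage and green from Sox2 only in blastocysts, a day or more later.

Next, calculate each colour's visible fraction as p = t × d. Transmission, t, is 0.5, while d, the share of carriers you can detect, goes from near zero before onset to near one afterwards.

The loci are unlinked, so red only is pR(1 − pG), green only is pG(1 − pR), both is pR × pG, and neither is (1 − pR)(1 − pG). In morulae, pR is about 0.5 and pG about zero. You would see half red, half dark and essentially no double positives, and half your supposed wild types would carry the Sox2 knockout. After both onsets, each class is a quarter, so 80 embryos yield about 20 of each.

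Before placing the full order, follow some embryos individually beside noncarriers and genotype them afterwards to measure d for each colour. The timing rests on qualitative evidence from two loci, and your fluorophores may differ in brightness and maturation. Choose the earliest stage with clean separation. You can probably split red from dark on Wednesday, but book a session at about embryonic day 4.5 for green.

Finally, confirm before plating that each colour appears in about half the embryos. Too few positives suggests that carriers remain among your controls. Stain spare positive and dark embryos for OCT4 and SOX2 as well, although PCR must settle genotype because heterozygotes still make protein.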